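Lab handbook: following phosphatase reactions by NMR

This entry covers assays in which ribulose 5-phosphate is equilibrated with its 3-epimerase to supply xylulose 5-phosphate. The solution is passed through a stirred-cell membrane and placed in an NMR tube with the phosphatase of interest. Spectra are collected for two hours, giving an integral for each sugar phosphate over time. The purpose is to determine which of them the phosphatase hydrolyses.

1. Run a tube containing filtrate and fresh ribulose 5-phosphate, without phosphatase, for two hours. Growth of the xylulose 5-phosphate signal reveals continuing epimerisation, which lets a selective phosphatase drain both compounds. Fresh substrate is needed because an equilibrium mixture gives steady integrals either way. How often membranes let activity through is unknown, so check each batch.

2. Clean active batches by another method, confirm sugar recovery and repeat the test, since traces suffice. Add epimerase back to one assay, because a signal that then fades faster is probably being drained indirectly.

3. Identify ribulose and xylulose against standards, starting with the earliest spectra. Two falling substrates with only one product suggest interconversion, unless product resonances overlap.

4. Offer each purified sugar phosphate separately, to link each product to its source.

5. Balance substrate loss against free sugar and phosphate, using a blank without phosphatase, because decomposition also lowers signals.

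6. Record a substrate only when interconversion cannot account for its conversion. Otherwise, write "at least one isomer is hydrolysed", since falling integrals prove no more.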